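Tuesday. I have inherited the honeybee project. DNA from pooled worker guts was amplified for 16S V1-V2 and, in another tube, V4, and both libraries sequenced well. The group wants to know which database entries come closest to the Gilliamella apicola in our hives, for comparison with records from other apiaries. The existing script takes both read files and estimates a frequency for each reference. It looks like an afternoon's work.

Separate PCRs seldom recover an organism in equal proportions, yet the script's mixture model assumes that they do. If Gilliamella is overrepresented in V4, the fit can absorb the excess by adding entries predicted to amplify only there. Miscalled bases can attract more. Using both files could therefore blur an answer that one file gives sharply.

So I need three reconstructions of the entire gut community, with settings held fixed: V1-V2, V4 and both. From each I will pull all G. apicola groups, including small ones, share each group's frequency evenly among its indistinguishable members, and scale those shares to total one. Calling them p, I get the effective candidate count from exp(−Σ p ln p).

I will send the group all three counts, with the lowest-scoring run's entries marked provisional. If that is a single region, I will look for lopsided read counts and one-region additions in the joint fit. Narrow need not mean right, so I will also check the entries against the other amplicon's reads.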